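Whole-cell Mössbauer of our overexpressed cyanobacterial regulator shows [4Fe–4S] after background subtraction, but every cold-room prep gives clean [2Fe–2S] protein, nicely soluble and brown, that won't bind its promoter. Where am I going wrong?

Your likeliest problem is oxygen during purification. Regulators such as FNR convert from [4Fe–4S] to [2Fe–2S] in air, staying soluble and colored while losing DNA binding, and cold doesn't prevent it.

Move everything from lysis onward into a glovebox, ideally below 2 ppm oxygen. Degas buffers and equilibrate them, the resin and plastics inside at least overnight. Include 1 to 2 mM DTT if the resin allows, omit chelators and finish in a day. Run the binding assay anaerobically too, or you may lose the cluster there.

The quickest test is a small anaerobic prep split in two, with half exposed to air. A broad band near 400 to 420 nm giving way to your usual spectrum, alongside loss of binding, would confirm the diagnosis.

If the anaerobic prep still contains [2Fe–2S], the cluster may be damaged during harvest or on the column. Harvest in sealed bottles, or reconstitute with DTT and five to six equivalents each of ferrous iron and sulfide for a few hours, then desalt.

If you recover [4Fe–4S] but no binding, test tag removal, cluster oxidation state and any likely effector. Include apoprotein, since some regulators bind in that form. If [4Fe–4S] never appears, recheck the Mössbauer subtraction against matched empty-vector cells, because overexpression can alter the host's own cluster content.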